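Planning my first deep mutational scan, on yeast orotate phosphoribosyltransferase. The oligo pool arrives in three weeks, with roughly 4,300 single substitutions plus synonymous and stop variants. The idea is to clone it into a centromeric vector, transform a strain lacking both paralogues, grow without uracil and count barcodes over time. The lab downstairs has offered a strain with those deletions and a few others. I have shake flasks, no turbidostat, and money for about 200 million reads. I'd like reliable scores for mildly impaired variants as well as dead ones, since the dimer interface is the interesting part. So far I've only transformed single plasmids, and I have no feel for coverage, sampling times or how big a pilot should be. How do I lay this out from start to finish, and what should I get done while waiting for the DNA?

Your plan is sound, and flasks are fine. Spend the three weeks checking the strain and tuning expression, because either a growth-limited host or excess enzyme can hide mild interface defects.

First verify the ura5 and ura10 deletions and get the full genotype and construction history. Many lab strains are also ura3, which would prevent growth without uracil whatever your variant does, so restore URA3 if necessary. Use a marker such as LEU2 or HIS3.

Next, compare the strain carrying URA5 under its own promoter with a Ura+ wild-type parent, both without uracil. Multiple-deletion strains can carry background defects that cap growth, so mild mutants score as normal. A modest shortfall may just reflect the plasmid. If the rescue falls far short, even with uracil added, delete only URA5 and URA10 with Cas9 in a healthy URA3 parent and retest. If the strain went through repeated Cre-loxP recycling, which can rearrange chromosomes, start that rebuild now in parallel.

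Compare wild type, empty vector and a few expected mild mutants under two or three promoters, choosing one where wild type is just limiting. Then take about ten barcoded controls through a complete pilot competition, and practise lithium acetate transformation until you can collect a million colonies.

When the pool arrives, amplify it with minimal cycles, add random barcodes and keep about 100,000 bacterial clones, giving roughly 20 barcodes per variant. Link barcodes to variants with long reads, budgeting for that separately. Do three independent yeast transformations, aiming for a million transformants each. Expand for about two days with uracil and plasmid selection, which helps multiple plasmids segregate, and freeze aliquots.

Wash, take a time zero sample, and grow in 100 to 200 mL without uracil at 30 °C. Dilute to stay below OD600 of about 1, always transferring at least 20 million cells. Sample at about 3, 6, 10 and 15 generations. Early points resolve severe variants, while a 5% growth defect gives about 40% depletion by the end. Include an endpoint grown with uracil. Those 18 samples get about 10 million reads each, or 100 per barcode.

Extract from about 100 million cells per sample and split the template across several PCRs, since plasmid recovery is an easily missed bottleneck. Fit log frequency against generations, scaling between stops and synonymous variants. Finally, retest 15 to 20 variants individually. Poor growth alone can't distinguish failed dimerisation from misfolding or lost catalysis, especially as the active sites span the interface, so check protein levels and oligomeric state for key hits.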